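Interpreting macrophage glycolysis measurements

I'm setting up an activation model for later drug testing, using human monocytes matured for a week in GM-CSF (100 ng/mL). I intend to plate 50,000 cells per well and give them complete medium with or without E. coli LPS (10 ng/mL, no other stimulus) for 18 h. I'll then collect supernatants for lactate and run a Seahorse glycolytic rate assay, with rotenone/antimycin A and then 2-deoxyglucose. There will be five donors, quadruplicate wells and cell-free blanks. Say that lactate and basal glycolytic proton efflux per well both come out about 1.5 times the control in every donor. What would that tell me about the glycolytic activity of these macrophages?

Both readouts are per well, so it is worth asking whether LPS changes the number of living cells. At 10 ng/mL for 18 h with no second stimulus, it should kill few human macrophages, and any loss would lower the signal, making your increase an underestimate. These cells also divide too little for proliferation to give 50% more cells overnight. Lactate reports accumulated output, while glycolytic proton efflux reports the rate at the end, corrected for mitochondrial acidification and checked with 2-deoxyglucose. Their agreement across five donors is convincing. Your result would mean that LPS raises glycolytic activity in these macrophages by about 50%, giving you a reasonable baseline for drug testing.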